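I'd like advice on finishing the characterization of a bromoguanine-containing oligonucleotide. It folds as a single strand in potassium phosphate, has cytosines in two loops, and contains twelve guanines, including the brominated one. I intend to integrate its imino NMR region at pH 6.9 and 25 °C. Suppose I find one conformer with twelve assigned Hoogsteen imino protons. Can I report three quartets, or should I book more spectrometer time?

A quick count at neutral pH can come out one quartet too low when loop cytosines cover an end of the stack. This happens in the bromoguanine-substituted fold AQU, whose capped quartet has no visible imino signal from about pH 6.5 to 8 at 25 °C. When a sequence leaves room for such a layer, you take the folded sample down to pH 4 and, provided the fold survives, count where the signal is strongest.

Your strand leaves no such room. Each quartet uses four guanines, so a single-stranded fold with twelve can make three at most. Twelve assigned Hoogsteen iminos would account for all of them. Whatever the cytosines are doing, there would be no guanines left to form an unseen layer.

Integrate as you intended. Take the conformer's total Hoogsteen imino area, A, and the area of a resolved single proton, a, and calculate A/(4a). With A equal to 12a, report three quartets from the pH 6.9 spectrum and book no extra time.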